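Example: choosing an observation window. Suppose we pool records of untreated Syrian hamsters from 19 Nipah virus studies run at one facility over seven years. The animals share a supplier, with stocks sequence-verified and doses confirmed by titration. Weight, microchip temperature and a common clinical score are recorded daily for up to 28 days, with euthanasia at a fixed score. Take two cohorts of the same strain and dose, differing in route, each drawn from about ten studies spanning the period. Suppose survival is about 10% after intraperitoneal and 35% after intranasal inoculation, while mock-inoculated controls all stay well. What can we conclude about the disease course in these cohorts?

The first thing I would weigh is whether pooling has made differences between studies look like a route effect. That would require one route to be concentrated in studies with different animals, stocks or endpoints. Your cohorts each span about ten studies across the period, with the same strain, confirmed dose, supplier and scoring, so a systematic bias of 25 percentage points is unlikely. Healthy mock controls also argue against the procedure or husbandry causing the illness.

Next is whether 28 days is long enough. Nipah disease in hamsters generally declares itself within the first two weeks, with respiratory illness tending to come earlier and neurological illness later. Late disease is possible, but closing the gap would require about 70% of your intranasal survivors to succumb after observation ended, with no further intraperitoneal losses. That is implausible for ordinary late events. Animals whose follow-up ended early should simply be censored at that point.

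Finally, some intranasal survivors may have escaped infection, and serology would identify them if you have it. This could contribute to the difference, but it is part of the outcome of exposure by that route, and matters only if you claim survival among confirmed infections.

You can reasonably conclude that, at this strain and dose, disease is severe by both routes and more consistently reaches death or the euthanasia threshold after intraperitoneal inoculation, in about 90% of animals against 65%. The 28-day window should capture essentially the whole acute course, and your daily weights, temperatures and scores can validly describe it. The survival percentages alone don't give onset or speed, so take those from the daily records, showing survivors and non-survivors separately so that removal of sick animals doesn't resemble recovery. Survival to day 28 does not establish viral clearance or exclude later relapse.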